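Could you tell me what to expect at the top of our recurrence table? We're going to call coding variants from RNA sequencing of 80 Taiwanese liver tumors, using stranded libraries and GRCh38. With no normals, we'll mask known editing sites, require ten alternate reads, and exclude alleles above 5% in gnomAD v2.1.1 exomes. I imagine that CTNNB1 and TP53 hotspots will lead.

You are ranking by how often something appears, after subtracting a catalog of background. Any widespread background item that the catalog overlooks will rise to the top, precisely because it is widespread.

Your background is inherited variation, and that release has no GRCh38 entry for some very common alleles, probably because of coordinate conversion and differences in calling or coverage. I therefore suspect that expressed polymorphisms will outrank your hotspots and look like new drivers. With exome DNA, v4.0 can remove roughly a quarter more variants, though I can't give you a figure for RNA.

Even at 5%, an unlisted allele cannot be presumed rare. Normalize your calls, keep blanks separate from zeros, and exclude whatever exceeds the cutoff in current gnomAD exomes, gnomAD genomes or a Taiwanese panel. Then compare the old and new tables. If I'm right, some former leaders should vanish, and should prove to have had no v2.1.1 entry.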